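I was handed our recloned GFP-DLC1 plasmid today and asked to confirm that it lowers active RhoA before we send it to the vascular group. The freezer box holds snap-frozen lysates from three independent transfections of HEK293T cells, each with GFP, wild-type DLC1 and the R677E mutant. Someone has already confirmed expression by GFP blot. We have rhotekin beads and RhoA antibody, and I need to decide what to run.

A rushed blot could mistake less RhoA protein for less activation, so I need the inputs too. Could a lysate also hide inhibition? That happens in primary endothelium, where DLC1 can suppress basal Rho without lowering the total, and it calls for imaging that membrane. But these are HEK293T cells, where DLC1 inhibition shows up in bulk. I will run the ordinary pull-down, divide bound RhoA by total RhoA, and compare wild type with both controls. My conclusion will cover this cell line only.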